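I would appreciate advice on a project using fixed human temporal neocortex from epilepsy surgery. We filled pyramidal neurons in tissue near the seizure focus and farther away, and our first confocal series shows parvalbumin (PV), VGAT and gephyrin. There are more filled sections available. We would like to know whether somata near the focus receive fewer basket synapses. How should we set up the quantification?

Start by adding GABA-A receptor α1 to your panel. In mouse neocortex, about a fifth to a third of somatic inhibitory synapses show no gephyrin, and these tend to be small. If your tissue behaves similarly, counting PV–gephyrin pairs will miss real synapses, and reduced gephyrin near the focus could resemble denervation.

1. With gephyrin concealed, identify all PV/VGAT boutons touching each reconstructed soma, and test the effect of your size cutoff.
2. Exclude bystanders by requiring α1 between bouton and soma. Choose distance limits using shifted-channel controls.
3. Review all planes of each contact and note whether gephyrin is detected.
4. Give appositions, confirmed synapses and the gephyrin-positive fraction separately for each cell, site and patient.

Do not borrow the mouse fraction as a correction. It rests on sparse evidence, laboratories differ, and human tissue needs its own calibration. Check dendritic gephyrin at matching depths to assess staining, then use serial electron microscopy or array tomography at both sites to learn which negative contacts are synapses and whether α1 identifies them reliably.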